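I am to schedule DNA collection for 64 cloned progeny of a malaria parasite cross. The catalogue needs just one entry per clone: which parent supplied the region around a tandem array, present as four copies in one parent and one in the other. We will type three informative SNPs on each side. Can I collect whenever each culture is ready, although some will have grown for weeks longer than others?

A miscalled SNP is the obvious worry, but with three on each side an isolated error will stand out. I do notice that I am typing markers around a repeat, and repeats can grow or shrink without disturbing their neighbours. If these calls were meant to represent dosage in a trait scan, copy loss could hide a real effect. I would then need counts from every assayed culture, tested within each major-locus genotype.

That harm depends on someone reading ancestry as dosage, though, and my question ends at ancestry. A clone that has gone from four copies to one, whether in meiosis or in the flask, still got the region from the same parent and still has that parent's SNPs.

I will collect one pellet per clone as each culture becomes ready, freeze them, and type all 64 together with both parents as controls. The flanking calls can go straight into the catalogue.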